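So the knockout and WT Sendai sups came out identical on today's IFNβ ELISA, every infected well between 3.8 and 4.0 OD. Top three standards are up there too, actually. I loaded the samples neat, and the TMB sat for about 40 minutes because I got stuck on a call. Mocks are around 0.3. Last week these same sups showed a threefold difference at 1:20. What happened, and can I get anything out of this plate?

You saturated the plate. Neat samples plus 40 minutes of TMB pushed the signal to the reader's ceiling, which is why three different standards also look identical. A threefold difference would be invisible up there, so this doesn't contradict last week's result. The long development probably explains the mocks too, especially if your blank is also near 0.3.

All you can safely take from it is that both genotypes responded. If you've only just stopped it, you could transfer a quarter of each well, standards included, to a clean plate, restore the volume with stop solution and reread. That only fixes optical saturation, so if the capture antibody was saturated or the substrate exhausted, they'll still look alike. I wouldn't put those numbers in a figure.

Rerun the sups in duplicate at 1:20 and 1:60 with fresh standards, keeping the mocks neat. Develop for the kit's recommended time, often 15 to 20 minutes, aiming for a top standard around 2 to 2.5 OD. You can follow it at 650 nm and stop at about 0.7 to 0.8, since acid roughly triples the reading at 450 nm. The two dilutions should agree after correction.

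Thaw the sups on ice and aliquot what's left, because IFNβ suffers with repeated freezing and thawing.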